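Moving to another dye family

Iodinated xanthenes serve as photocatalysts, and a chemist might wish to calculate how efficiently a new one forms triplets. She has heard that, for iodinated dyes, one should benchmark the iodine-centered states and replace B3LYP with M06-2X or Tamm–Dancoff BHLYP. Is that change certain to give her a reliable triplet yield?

It is not. The established benefit concerns state energies in gas-phase, core-iodinated BODIPYs, and better rates or yields have not been demonstrated. In those dyes, B3LYP reproduces the bright singlets but underestimates the strongly spin–orbit-coupled iodine (n,π*) states by more than 1 eV, because they involve charge transfer. Either replacement removes most of that error. For a xanthene, the same failure is a possibility worth checking, and a good absorption spectrum does not exclude it.

At one geometry, she should calculate ten excited singlets and ten triplets with both B3LYP and Tamm–Dancoff BHLYP. She should then pair them by orbital character, locate the (n,π*) and C–I σ* states, and inspect their couplings to the low states. The error, if present, will appear as strongly coupled states lying around 1 eV lower with B3LYP.

When the iodine states are found but agree or couple weakly, a low-state benchmark is probably enough. On seeing the large shift, she should run ADC(2), adopt the functional that places those states reasonably, and include them in her dynamics.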